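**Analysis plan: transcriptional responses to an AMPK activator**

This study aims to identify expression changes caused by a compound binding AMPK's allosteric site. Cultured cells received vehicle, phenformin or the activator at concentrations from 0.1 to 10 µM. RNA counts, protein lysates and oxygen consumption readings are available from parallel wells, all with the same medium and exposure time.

The primary dose will be fixed before expression data are examined. Defaulting to the highest dose could overstate allosteric effects, because some activators then impair mitochondria and also activate AMPK through AMP.

1. We will blot for phosphorylated ACC, raptor and AMPK Thr172, using phenformin as the energy-stress reference.
2. We will select the lowest concentration with strong substrate phosphorylation and near-baseline Thr172. For MK-8722, this will probably be 1 µM or below, but other compounds have different windows.
3. We will confirm that oxygen consumption is preserved there. Cell survival alone will not count as evidence of mitochondrial health.
4. Differential expression between that concentration and vehicle will be the primary result.
5. Genes responding only at doses that raise Thr172 will be labelled possibly stress-related. The label is provisional because activators can also slow Thr172 dephosphorylation.

Evidence for dose limits is confined to brief treatments in few cell types, so we will repeat the selection whenever serum, differentiation state or treatment time changes.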